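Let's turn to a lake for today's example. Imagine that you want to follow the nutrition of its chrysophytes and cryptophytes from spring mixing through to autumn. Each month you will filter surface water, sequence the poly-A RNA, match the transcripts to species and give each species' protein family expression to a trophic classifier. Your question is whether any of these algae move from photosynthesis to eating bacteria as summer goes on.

Most of you would choose one reference database and plot the calls through the year. Here is why I want more from you. In North Sea plankton, some dinoflagellates get different calls depending on the database used to bin their transcripts. The very same reads can give constant phototrophy with EukProt and heterotrophy from May to September with an extended PhyloDB. We don't know that lake algae behave this way, so you have to find out for yours.

First, pick the species your conclusion rests on, and find two databases that both contain them.

Second, and this is the step to remember, bin against each separately. Hold the reads, assembly, identity cutoff and classifier constant, so that any difference must come from the reference.

Third, prepare both sets of profiles alike. Keep the protein families your model uses, put zeros for missing ones and apply its training scaler. The marine recipe uses identity above 90% and requires more than 800 of its model's selected families to be expressed. That is one workable choice, and another model will need its own coverage rule.

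Fourth, compare calls in every sample where both bins can be classified, and summarize each month by majority. Matching calls are stable across those two references. If they differ, show both, because the comparison doesn't say which is right.

Fifth, sum each bin's expression for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy, and consider what is known about the organism. Why bother if the calls match? Well, blooming North Sea Phaeocystis is called heterotrophic with both databases while it expresses photosynthesis and carbon fixation transcripts. Your totals can warn you of such a conflict, but they come from the same assignments and cannot referee between databases.

So, for your lake, announce a predicted summer switch only when it survives both binnings and fits the pathways. Otherwise, tell your readers the question is unresolved.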